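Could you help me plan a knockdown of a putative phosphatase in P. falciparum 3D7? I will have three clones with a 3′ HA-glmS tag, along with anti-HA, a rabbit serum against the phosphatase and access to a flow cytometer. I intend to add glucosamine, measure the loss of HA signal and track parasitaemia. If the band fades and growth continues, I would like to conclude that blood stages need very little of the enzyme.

Use the rabbit serum, and put untagged 3D7 on every blot. The cassette can raise expression before treatment begins. At pfut, the level more than doubles, so a two-thirds knockdown ends only about a quarter below normal. An HA blot would hide such a rise because 3D7 gives no band.

1. Synchronise the parent and all three clones, and grow each with and without 5 mM glucosamine.
2. Collect samples at about 120 hours. Check on smears that the stages match, as tagged clones may lag.
3. Probe with the serum and divide each phosphatase signal by its tubulin signal.
4. For each clone, calculate the baseline (untreated clone ÷ untreated 3D7) and the fraction remaining (treated clone ÷ untreated clone). Report both with their product, which is the amount left relative to 3D7. Your conclusion rests on that product.
5. Track parasitaemia in every culture for three cycles, because an effect on cycle length may not show in the first. Confirm that glucosamine leaves 3D7 unaffected.

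Is this sure to work? No, it does not guarantee a verdict on the enzyme. With a specific serum and matched stages, it tells you how much protein remains relative to normal, whatever causes any shift. It cannot make a shallow knockdown deeper. You may also find no shift, since how often other loci move, how far and in which direction are unsettled.

If the untreated clones match 3D7 in protein and growth, and 3D7 is unaffected by the dose, use your original within-clone comparison. Otherwise, read every result against 3D7. If treated clones still hold nearly the parental amount, move to stronger depletion or conditional deletion before making your claim.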